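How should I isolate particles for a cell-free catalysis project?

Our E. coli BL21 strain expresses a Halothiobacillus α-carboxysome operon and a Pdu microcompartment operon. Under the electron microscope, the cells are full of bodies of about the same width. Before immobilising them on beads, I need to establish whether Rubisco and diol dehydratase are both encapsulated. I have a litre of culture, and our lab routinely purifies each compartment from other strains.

Most people would pick one familiar protocol and expect similarly sized particles to come down together. However, either protocol can recover its own compartment and miss the other, making a packaged enzyme seem unpackaged.

Split your litre before lysis. Use your carboxysome protocol on one half and your Pdu protocol on the other, then assay Rubisco and dehydratase in each product. Leave both protocols unchanged, since nobody knows which steps cause the selection. The evidence comes from Salmonella alone, so verify it by taking single-operon BL21 strains through both procedures.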